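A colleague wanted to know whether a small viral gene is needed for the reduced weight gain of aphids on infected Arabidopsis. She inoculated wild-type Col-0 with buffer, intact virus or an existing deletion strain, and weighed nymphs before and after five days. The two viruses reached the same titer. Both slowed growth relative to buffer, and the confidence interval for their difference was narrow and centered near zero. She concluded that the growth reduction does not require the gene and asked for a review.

Comparing relative growth rates, ln(final weight/initial weight)/days, is the natural first move, and here it is sound. It becomes misleading when titers have been equalized with a host mutation, because that mutation can switch the cause of poor growth between deterrence and toxicity. Feeding recordings and recovery tests are then needed to find which treatment resembles normal infection. Her viruses reached equal titers in wild-type plants, so there is no altered background to validate. Her conclusion about growth stands, and she should report the difference with its confidence interval.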